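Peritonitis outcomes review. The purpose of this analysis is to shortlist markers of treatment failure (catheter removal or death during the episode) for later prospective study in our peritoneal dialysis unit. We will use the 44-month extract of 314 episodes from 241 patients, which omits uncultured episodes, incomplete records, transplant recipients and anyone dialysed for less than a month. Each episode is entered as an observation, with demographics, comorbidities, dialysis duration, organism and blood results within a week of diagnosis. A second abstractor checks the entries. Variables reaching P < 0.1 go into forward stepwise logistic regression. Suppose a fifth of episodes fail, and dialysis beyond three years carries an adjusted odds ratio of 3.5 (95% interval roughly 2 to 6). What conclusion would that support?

It would support shortlisting dialysis beyond three years as a marker of treatment failure. Among episodes like those included, longer dialysis goes with roughly three and a half times the adjusted odds of catheter removal or death.

Some patients contribute several episodes, so could a few who are prone to peritonitis be driving the result? There are only 1.3 episodes per patient, and at least 168 of the 241 patients appear just once. Failure also usually ends peritoneal dialysis, so the roughly 63 failures will come almost entirely from different people. Even allowing a generous 30% increase in variance for correlation within patients, the interval would widen only to about 1.9 to 6.6, still well clear of 1. The repeats do not change the conclusion.

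An association this strong is sufficient for a screening exercise. Dialysis duration should go forward to the prospective study, which can establish its size and predictive value in new patients.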